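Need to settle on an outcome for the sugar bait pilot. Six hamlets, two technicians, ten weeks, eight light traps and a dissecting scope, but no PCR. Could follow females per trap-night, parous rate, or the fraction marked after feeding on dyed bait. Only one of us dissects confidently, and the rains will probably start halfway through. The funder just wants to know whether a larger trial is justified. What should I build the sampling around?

Build it around the fraction marked by dyed bait. It shows whether wild vectors feed on your stations, which any larger trial depends on. With six hamlets, the rains would swamp a density effect, while new emergence would distort parity and overload your dissector.

1. Spend the first two weeks checking the marker. Feed caged mosquitoes toxin-free bait containing uranine or food dye, see how long it stays visible, and score unexposed wild ones for background. Uranine needs a suitable lamp and filter.
2. Put dyed bait in all six hamlets, starting with two stations per house on outside walls, sheltered from rain.
3. Trap two hamlets a night with four traps each, covering all six weekly. Use fixed houses, and repeat the round if catches are thin.
4. Score females each morning by morphological species, with males recorded separately. Have both technicians read a subset blind.
5. Report marking by hamlet, before and after the rains, since fresh vegetation may compete with the bait.

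Agree the threshold for proceeding with the funder now. Express it as a daily feeding rate, allowing for dye persistence, because marks can accumulate over several days. Keep females per trap-night as a secondary outcome, as its variation between hamlets will help size the larger trial.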